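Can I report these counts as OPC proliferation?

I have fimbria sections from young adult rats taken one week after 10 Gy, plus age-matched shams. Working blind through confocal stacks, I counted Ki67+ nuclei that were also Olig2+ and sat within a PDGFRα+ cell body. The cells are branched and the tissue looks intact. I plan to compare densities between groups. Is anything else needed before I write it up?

Yes, you can report them that way, and you need no further stain.

The identity problem in irradiated brain arises when OPCs are defined by NG2 alone. Microglia in cycle can show NG2 labeling while staying branched in intact tissue, and their numbers climb about eightfold at your dose and time point in young adult rats. Someone with only NG2 and Ki67 would have to add Iba1 and exclude the positive cells, even after discarding everything on vessels.

You required PDGFRα together with nuclear Olig2. That combination identifies oligodendrocyte precursors and already leaves out microglia, however many are dividing nearby. There is no microglial fraction to subtract.

Divide each animal's count by the volume you sampled to get cells per cubic millimeter. Compare irradiated animals with shams, using the rat as the unit of analysis, and give the effect with a confidence interval. State the markers, region, age and interval. Keep your conclusion to proliferation, since Ki67 does not tell you whether the population grew or made new oligodendrocytes.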